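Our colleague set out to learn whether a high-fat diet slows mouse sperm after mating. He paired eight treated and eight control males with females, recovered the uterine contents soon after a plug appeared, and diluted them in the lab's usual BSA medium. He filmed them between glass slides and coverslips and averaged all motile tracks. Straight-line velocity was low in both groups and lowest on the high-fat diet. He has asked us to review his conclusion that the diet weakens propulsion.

Sperm recovered from the uterus are ejaculated sperm, and the usual reliance on BSA comes from work on epididymal cells. Albumin leaves fewer than a tenth of those stuck to glass, whereas about three quarters of fresh ejaculated cells attach by the head, continuously or on and off.

His averages therefore probably mix swimming with adhesion. With a fraction f anchored for the whole track, mean straight-line velocity falls to roughly (1 − f) of its free value. A diet that changed stickiness could produce his result without affecting propulsion. He should replay the videos and look for stationary heads with active tails.

Removing those cells would leave a small, possibly biased subset. Incubation would leave many attached and give him hyperactivated escapees. We recommend repeating the work as follows.

1. Dip warm, clean slides and coverslips into molten 0.5–1% agarose in water. Drain them and let a thin film dry.
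2. Build chambers about 100 µm deep with both films facing inward. Rehydrate with medium at 37°C and drain before loading.
3. Before comparing diets, load one fresh ejaculate into both coated and uncoated chambers. This check matters most, because agarose is only a reasonable first choice and epididymal sperm would pass on either surface.
4. Classify motile cells by eye as free, intermittently attached or continuously attached. Accept the coating if attachment is around 10% or lower and flagellar activity is preserved. If sticking continues, inspect for bare patches or switch to poly-HEMA.
5. Record every sample at the same short delay after mating and recovery, since adhesion changes with time.
6. Compute velocity and linearity from tracks that never attach, and list the attached fraction for every male. Should it differ by diet, rerun the comparison with attached tracks included and say whether the conclusion holds.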